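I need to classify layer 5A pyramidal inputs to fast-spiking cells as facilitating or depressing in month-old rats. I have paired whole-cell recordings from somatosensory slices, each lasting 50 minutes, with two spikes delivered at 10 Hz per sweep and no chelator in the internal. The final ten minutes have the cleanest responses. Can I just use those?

You could label a mildly facilitating synapse as depressing. Here, presynaptic dialysis appears to increase release even without chelator, nearly doubling EPSPs within 20–30 minutes while lowering failures and paired-pulse ratio.

Calculate mean EPSP2 divided by mean EPSP1 separately for the first ten minutes after pyramidal break-in and for the plateau. The early ratio probably better represents intact transmission.

Evidence for the source is thin, so after 45 minutes replace one partner, testing each direction separately, and see which replacement restarts growth. Don't extrapolate from layer 2/3, where this connection stays stable.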